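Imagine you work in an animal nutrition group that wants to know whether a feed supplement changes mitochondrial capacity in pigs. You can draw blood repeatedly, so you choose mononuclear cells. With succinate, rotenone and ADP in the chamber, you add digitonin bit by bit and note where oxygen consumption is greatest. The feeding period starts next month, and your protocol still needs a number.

Should you write down the dose you just noted? Human mononuclear cells give us reason to hesitate. Their response comes in two phases, and by the summit you have already added too much.

You see this only by finishing the experiment. Call respiration with ADP and saturating substrates P, and respiration after uncoupling E. The chain has just carried enough electrons to support P, so its capacity cannot really be smaller. Yet excess digitonin makes E come out smaller, and still more pulls both down. With too little, ADP cannot reach every cell although FCCP can, so P looks low.

So take healthy control cells and give each chamber a different dose below the summit, with pyruvate and malate. Wait fifteen minutes, add ADP, glutamate and succinate, then titrate FCCP carefully. Subtract whatever survives rotenone and antimycin A. You want the dose where E and P meet while both are high.

Remember that this rests on limited human evidence. If your pigs keep E above P at neighboring doses, phosphorylation may really be limiting, and you should leave that difference alone.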